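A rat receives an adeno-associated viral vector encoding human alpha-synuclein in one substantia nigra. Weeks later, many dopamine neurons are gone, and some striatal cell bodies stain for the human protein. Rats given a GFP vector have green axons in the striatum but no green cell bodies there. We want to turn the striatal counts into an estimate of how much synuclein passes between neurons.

Consider how a striatal cell becomes positive. It either imports protein or acquires vector and makes its own. Ignoring overlap, the count is N = P + V, where P counts importers and V counts transduced cells.

Particles may travel down axons and escape as terminals disintegrate. As a rough model, write V = k × D × f, with dose D, fraction of terminals destroyed f, and an unknown constant k.

For harmless GFP, f is near zero, so V vanishes even when D is raised. That control therefore places no limit on k. With synuclein, f is large, and V could equal all of N.

To expose V, the reporter must experience the same degeneration. Co-inject it with the toxic dose and compare with reporter alone, matching capsid, promoter, timing and total particles. Green striatal cells appearing only with degeneration implicate vector release.

That evidence is indirect, since GFP protein might also leak. Test for transgene RNA in situ and vector genomes in isolated striatal cells. Protein without either supports P.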